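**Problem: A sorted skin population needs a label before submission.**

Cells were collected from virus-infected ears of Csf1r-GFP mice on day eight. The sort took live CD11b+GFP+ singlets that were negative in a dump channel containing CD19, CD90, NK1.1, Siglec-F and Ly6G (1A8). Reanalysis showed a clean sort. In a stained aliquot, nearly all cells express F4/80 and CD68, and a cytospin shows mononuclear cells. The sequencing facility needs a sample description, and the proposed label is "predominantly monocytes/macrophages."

A hasty label can count Ly6G+ cells as macrophages. In infected mouse skin, especially after the first week, these cells can express the Csf1r reporter, F4/80 and CD68 and look mononuclear, despite probably not coming from monocytes. The error arises when those features are read in a CD11b+ gate that still contains Ly6G+ cells.

Here, the dump channel included the Ly6G-specific clone 1A8. Those cells were excluded before collection, so the markers and morphology can be read in the ordinary way. The proposed label is appropriate, and no additional cohort or reporter strain is needed.

**Action**

1. Save the gating hierarchy, showing the viability, singlet, dump, CD11b and GFP gates in the order they were applied.
2. Attach the existing reanalysis, and record the purity and cell yield for each tube.
3. Export the F4/80 and CD68 percentages from the stained aliquot, together with the controls used to place those gates.
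4. File a representative cytospin image with the flow plots.
5. Enter "predominantly monocytes/macrophages" on the submission form, followed by the tissue, collection day and sort definition. List the dump antibodies and their clones so that readers can see what was excluded.
6. Send the samples according to the facility's normal handling instructions.

**Reporting**

Keep the word "predominantly," since a myeloid sort of this kind can include some dendritic cells. Eosinophils, another common contributor to an F4/80+ gate, were covered by Siglec-F in the dump channel. The description applies to the collected cells, which are what the facility will sequence. A suitable methods sentence is, "A population consisting predominantly of monocytes/macrophages was sorted from day-eight ear skin as live, dump-negative CD11b+GFP+ singlets, and was checked by F4/80 and CD68 staining and morphology."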